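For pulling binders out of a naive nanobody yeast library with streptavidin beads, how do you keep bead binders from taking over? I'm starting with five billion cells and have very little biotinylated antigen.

Deplete on bare beads before every selection, and change the capture chemistry between rounds. Alternating streptavidin and anti-biotin beads works well, because a clone that binds one usually loses its advantage on the other.

For five billion induced cells, I'd use about 5 mL of cold buffer with 0.1 to 0.5% BSA. With Miltenyi microbeads, incubate with roughly 400 microliters for 40 minutes at 4°C, pass through an LD column and keep the flow-through. Deplete twice if bead binders have been a problem, ideally including beads carrying an irrelevant biotinylated protein with the same tag.

With scarce antigen, preload the beads for positive selection, since avidity captures weak binders with far less protein than solution labeling. Micron-sized streptavidin Dynabeads suit this well. Around ten million beads loaded with 30 to 100 picomoles, or 1.5 to 5 micrograms of a 50 kDa protein, is a reasonable start. If you use these, deplete with the same type on a magnet. Remove free biotin from the antigen first, rotate with cells for two hours, wash gently and grow the captured cells with the beads.

After each round, stain with streptavidin alone and with antigen plus streptavidin. If the signals rise together, switch reagents and deplete again. After two rounds, move to FACS if available, where small volumes save antigen.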